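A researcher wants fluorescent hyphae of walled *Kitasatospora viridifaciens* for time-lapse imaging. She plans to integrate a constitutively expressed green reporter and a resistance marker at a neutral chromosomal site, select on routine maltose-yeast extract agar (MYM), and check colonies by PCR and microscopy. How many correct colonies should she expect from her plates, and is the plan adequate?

Start by asking what the integration disrupts, since that sets the last term here:

Expected correct colonies = cells plated × integration frequency × probability of recovery.

For a wall mutant, recovery can depend on the medium. In this organism, *murG* deletions are missed on MYM, although they grow normally there after recovery on high-sucrose L-phase medium.

A neutral-site insertion leaves every wall gene intact, so no wall mutant has to be recovered. The last term should take its ordinary value, giving her usual integration yield. She should select on MYM and verify the colonies as planned.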